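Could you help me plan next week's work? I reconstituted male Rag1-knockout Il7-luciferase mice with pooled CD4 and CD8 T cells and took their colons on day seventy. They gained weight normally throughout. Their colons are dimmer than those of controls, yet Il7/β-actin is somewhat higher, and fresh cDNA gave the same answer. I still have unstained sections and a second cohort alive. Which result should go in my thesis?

Whole-colon light scales with the number of epithelial producers, whereas Il7/β-actin largely does not, because those cells supply both transcripts. Both results can therefore be right, and both belong in your thesis. Your T cells probably consumed surplus IL-7, reversing epithelial overgrowth while easing receptor-dependent repression of Il7 in the remaining cells.

Start with the sections, which matter most. Measure crypt height, count producers per crypt and stain for Ki67. All should be lower in recipients. Look for infiltrates as well, since their RNA distorts normalization.

Next, divide relative light by relative producer number. If, for illustration, light were 0.7 of control and producers 0.5, activity per cell would be about 1.4 times control, which would fit your qPCR.

Then sort epithelial producers from the second cohort and measure nascent Il7 RNA, because bulk mRNA cannot establish faster transcription. To test feedback later, use Rag-deficient hosts lacking the IL-7 receptor, whose Il7 should start high and stay there.

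Other groups' findings vary, so let these checks decide whether the explanation holds for your mice.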